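A zebrafish embryo with no fluorescent spots seems, at a glance, to lack the RNA being imaged. Yet the guide that steers an inactive Cas13 protein to that RNA can fail when dyed at its protein-binding end, probably through disturbed folding or recognition. Dyed at the opposite end, it works.

Similarly, fluorescent tags that let one form of the enzyme CaMKII assemble can leave another in smaller complexes, probably by hindering subunit contacts. A feeble response might then be blamed on the enzyme. In both cases, a fault of the labelled reagent passes for biology.

Exercise.

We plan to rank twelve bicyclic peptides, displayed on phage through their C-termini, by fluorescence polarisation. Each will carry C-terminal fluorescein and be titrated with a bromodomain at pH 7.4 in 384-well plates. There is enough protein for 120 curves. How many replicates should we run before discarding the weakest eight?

Solution. Every replicate would examine the same modified stand-in. An attachment that spoils a contact spoils it each time, so repetition only makes the wrong answer more precise. Like the guide, each peptide has two ends that may differ in tolerance. Like the enzyme, it inherits a design that worked in other circumstances. The best binder could fall reproducibly among the bottom eight.

Carrying phage does not make a terminus safe for dye. A bicyclic peptide can read micromolar with fluorescein there, yet nanomolar when labelled at the other end or unlabelled, though how often is unknown. Spend 108 curves on triplicates of three forms: C-labelled, N-labelled and unlabelled, the last by competition against a tracer for the same site. Resolve tight or non-competing hits by surface plasmon resonance, and choose the eight discards on unlabelled affinity.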